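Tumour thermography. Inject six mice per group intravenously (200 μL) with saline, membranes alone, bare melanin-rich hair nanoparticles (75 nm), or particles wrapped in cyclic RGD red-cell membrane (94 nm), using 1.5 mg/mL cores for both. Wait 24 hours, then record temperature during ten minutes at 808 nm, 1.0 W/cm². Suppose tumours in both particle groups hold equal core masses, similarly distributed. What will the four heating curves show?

Heating depends on how much light the tumour absorbs and how quickly conduction and blood flow remove the heat. Each particle group receives 0.3 mg of cores, and tumour content and distribution are stipulated to be equal, so any delivery advantage from cyclic RGD is already excluded.

The remaining concern is whether the coat changes conversion of light to heat. The diameters imply a shell about 10 nm thick, made of lipid and protein that barely absorb at 808 nm and add little scattering beside that of tissue. Heat crosses such a layer in roughly nanoseconds, so it cannot insulate the core over ten minutes. Even a 5% efficiency change would shift a 20 °C particle-driven rise by only 1 °C, within likely variation between mice.

The four curves should therefore form two pairs. Saline and membranes alone should overlap, warming by a few degrees through background tissue absorption. Bare and coated particles should also nearly overlap, rising steeply over the first few minutes and approaching a substantially higher plateau, perhaps roughly 10 to 25 °C above baseline depending on the amount retained. The coated group should be no hotter than the bare group to any meaningful degree.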